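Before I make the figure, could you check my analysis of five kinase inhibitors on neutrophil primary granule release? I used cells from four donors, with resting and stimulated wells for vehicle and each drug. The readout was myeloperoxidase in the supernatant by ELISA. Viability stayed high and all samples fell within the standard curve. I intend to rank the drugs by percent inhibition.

Go ahead and rank them as planned. For each donor, divide the stimulated-minus-resting difference for a drug by the same difference for vehicle, subtract that ratio from one and multiply by 100. Average across donors and treat differences within noise as ties.

Such rankings become doubtful when they rest on surface CD63, which can remain substantial after secretion is blocked and can shift in resting cells. Your ELISA measures the released cargo itself, and each drug already has its own baseline, so you need no additional assay for this figure.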